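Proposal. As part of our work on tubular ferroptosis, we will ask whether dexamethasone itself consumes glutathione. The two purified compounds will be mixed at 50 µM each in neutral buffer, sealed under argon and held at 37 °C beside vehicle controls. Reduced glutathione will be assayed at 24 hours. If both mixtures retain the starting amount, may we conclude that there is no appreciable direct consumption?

Review. Air oxidation is the customary objection, but the argon deals with it. I also considered the single late reading, since an early change can be covered over before it is seen. In pooled stem cell screens, for instance, the quickest cells to differentiate are outgrown before a late harvest. Dexamethasone itself increases erastin-induced death in tubular cells at 16 hours but decreases it at 24, probably because induced ferritin restrains iron.

Such concealment needs a second process that offsets the first. These tubes contain no cells, enzymes or regenerating system, so glutathione that is consumed stays consumed. Full recovery at 24 hours would therefore support the conclusion under these conditions. Please proceed with the one endpoint as written.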